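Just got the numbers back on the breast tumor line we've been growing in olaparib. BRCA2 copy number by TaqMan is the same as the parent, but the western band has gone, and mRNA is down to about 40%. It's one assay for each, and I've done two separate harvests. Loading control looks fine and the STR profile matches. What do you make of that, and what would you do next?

The drop looks real, but I wouldn't call the line BRCA2-null yet. Olaparib kills BRCA2-deficient cells, so true loss is the opposite of what it should select. I'd consider these, in order:

- Expression may be down because the cells are cycling slowly. BRCA2 peaks in S/G2, and prolonged olaparib can cause arrest or senescence. Wash out the drug for a week or two, then repeat at matched confluence with EdU and a cyclin A blot.
- An altered protein may lack your antibody's epitope. Exon skipping or an internal deletion can preserve function and escape a single TaqMan assay. Use N- and C-terminal antibodies and RT-qPCR at several exon junctions.
- A truncating mutation with nonsense-mediated decay would fit all three measurements, but needs another explanation for survival. Sequence BRCA2 in both lines, with exon-level copy number.

Alongside the washout, I'd score RAD51 foci in geminin-positive cells about four to six hours after 5 to 10 Gy, and compare olaparib dose responses. Preserved foci mean homologous recombination still works. Absent foci in resistant cells point towards drug efflux, PARP1 loss or fork protection.

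Since BRCA2 is about 384 kDa, a small loading control won't reveal poor transfer or degradation. Use a 3 to 8% Tris-acetate gel, wet transfer and a parental dilution series. Freeze down the current passage before you start.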